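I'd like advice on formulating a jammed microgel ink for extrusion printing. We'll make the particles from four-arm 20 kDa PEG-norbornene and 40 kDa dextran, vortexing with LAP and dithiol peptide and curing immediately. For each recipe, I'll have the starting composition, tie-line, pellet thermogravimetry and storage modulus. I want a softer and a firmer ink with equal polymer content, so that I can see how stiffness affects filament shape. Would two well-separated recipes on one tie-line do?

That pair would differ in polymer content and confound your printing comparison. With your process, packed content rises linearly with overall PEG, even when the PEG-rich endpoint stays the same. Build both inks at one overall PEG concentration.

First, spread your recipes over 2.2–5.3 wt% PEG and several tie-lines. Fix the chemistry, swelling and packing. Keep the time from vortexer to lamp brief and identical, since a long hold can increase content. Fit pellet content against overall PEG and choose the concentration that meets your target.

Next, calculate each recipe's dextran-rich to PEG-rich volume ratio as [(Pt − P)/(P − Pb)] × (1.0/1.1). Here P is overall PEG, Pt and Pb are PEG in the PEG-rich and dextran-rich phases, and the final term is an assumed density ratio. Fit modulus against both overall PEG and this volume ratio.

At equal PEG, higher ratios tend to give softer material, but that is only a tendency, so let your rheometry decide the final pair. Vary dextran at your chosen PEG level, and print the two formulations whose moduli are furthest apart.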